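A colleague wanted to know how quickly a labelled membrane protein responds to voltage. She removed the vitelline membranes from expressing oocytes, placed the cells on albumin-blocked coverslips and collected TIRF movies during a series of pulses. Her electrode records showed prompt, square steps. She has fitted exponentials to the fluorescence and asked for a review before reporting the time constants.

Reported now, those time constants could credit the protein with a delay that belongs to membrane charging. Current reaches the imaged surface through a very thin, resistive film of saline, so this surface can trail the electrodes by ten milliseconds or more. Albumin reduces sticking but barely widens the film.

She should record again with the membrane resting on a water-rich polymer layer that conducts ions and is thin enough for TIRF. Polyethylenimine of molecular weight about 750,000 serves, even though it is a polycation. She should cover rigorously cleaned glass with about 8.6 mg/mL in recording saline for 30 minutes, rinse well with saline and keep it wet until the oocyte is added.

Support for this coating is limited, and it has not been ranked against others. She should therefore measure underside responses with the fast voltage dye di-8-ANEPPS, with and without the layer, and require charging several times quicker than the protein's response. Any rapid component also needs checking by cut-open voltage-clamp fluorimetry.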